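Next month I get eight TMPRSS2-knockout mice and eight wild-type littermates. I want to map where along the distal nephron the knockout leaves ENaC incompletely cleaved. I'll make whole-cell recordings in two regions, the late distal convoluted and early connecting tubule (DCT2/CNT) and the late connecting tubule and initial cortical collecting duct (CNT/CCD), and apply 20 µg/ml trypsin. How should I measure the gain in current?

The reading time matters most. A current that responds to this dose usually tops out within 3–5 minutes and then slides down. If I wait for it to settle, I'll underestimate activation, especially in the knockouts, where responses are clearest. I also have to allow for CNT/CCD current growing slowly on its own, which a bare after/before ratio would count as a trypsin effect. That could distort the very regional comparison I'm after.

First, I'll record a few trypsin cells and a few mock cells for 10–15 minutes in each of my four combinations of region and genotype. These will show the peak time and the drift. Should the peak lie outside 3–5 minutes, I'll change the reading time for all four.

Second, all trypsin-free bath solutions get 2 µg/ml soybean trypsin inhibitor, in case of stray enzyme.

Third, I'll take 4 µM amiloride off and put it back repeatedly through every recording. The difference in each cycle is my ENaC current, ΔI.

Fourth, trypsin goes on at time zero. I'll arrange the cycles to fall at −1 and +3 minutes, and calculate R = ΔI(+3)/ΔI(−1).

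Fifth, each combination gets its own mock cells, with the same solution exchange and the same clock. My result for a treated cell is its R minus the mean R of those mocks, so zero means no gain beyond drift. I'm assuming here that drift adds equally to both sets of cells.

Sixth, I'll overlay the treated and mock time courses. Clear activation should far outpace the spontaneous rise. I shouldn't expect a peak everywhere: wild-type DCT2/CNT doesn't respond, and wild-type CNT/CCD gains only about 40%, which can be difficult to separate from drift.

I'll reserve tubules for mocks from the first day, and read every cell at +3 minutes unless the pilot moves that time.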